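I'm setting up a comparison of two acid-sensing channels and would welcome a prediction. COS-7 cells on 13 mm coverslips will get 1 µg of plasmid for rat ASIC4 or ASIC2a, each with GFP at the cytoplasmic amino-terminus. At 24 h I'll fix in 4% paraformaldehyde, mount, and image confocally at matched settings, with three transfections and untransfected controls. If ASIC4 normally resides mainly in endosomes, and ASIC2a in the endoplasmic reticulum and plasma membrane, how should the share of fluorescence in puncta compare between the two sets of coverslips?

Could amino-terminal GFP mask a sorting signal or create puncta itself? GFP alone does not target proteins to endosomes, and here it faces the cytoplasm and leaves the channel's own tail sequences in place. Both channels carry it in the same position, so any general tendency to cluster is shared. Erasing the contrast would take substantial rerouting of one channel, which nothing here suggests.

ASIC4 should therefore appear as bright cytoplasmic spots, often near the nucleus, while ASIC2a should show a lacy network, the nuclear envelope and a faint cell outline. The share of fluorescence in puncta should be clearly higher on the ASIC4 coverslips in all three transfections.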